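When you nail down an uncertain part of a model, the parts still free to move inherit your mistake. Consider measuring crystal forms in cocoa butter by magnetic resonance. Give each form one prescribed signal shape, and the fit can report crystals that aren't there. Probably one shape describes its crystals poorly, and the leftover signal gets credited to another form. Any calculation that interprets a remainder runs this risk.

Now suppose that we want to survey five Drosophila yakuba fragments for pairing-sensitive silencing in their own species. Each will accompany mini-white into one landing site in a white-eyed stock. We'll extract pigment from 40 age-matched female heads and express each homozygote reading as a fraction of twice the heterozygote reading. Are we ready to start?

We too are interpreting what's left after a prescription. Our factor of two corresponds to the prescribed shape, and silencing to the crystal fraction. But where the chemist gains something imaginary, we could lose something real: set the expected pigment too low, and a silenced homozygote looks normal.

In melanogaster, mini-white without any added fragment can give far more than twice the pigment when homozygous, depending on where it lands. We don't know the reason, and we should check whether yakuba does likewise. So add a sixth line, carrying the bare reporter at that same site, and measure both zygosities identically. Divide each test line's heterozygote/homozygote ratio by the bare reporter's, and take values clearly above one as silencing.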